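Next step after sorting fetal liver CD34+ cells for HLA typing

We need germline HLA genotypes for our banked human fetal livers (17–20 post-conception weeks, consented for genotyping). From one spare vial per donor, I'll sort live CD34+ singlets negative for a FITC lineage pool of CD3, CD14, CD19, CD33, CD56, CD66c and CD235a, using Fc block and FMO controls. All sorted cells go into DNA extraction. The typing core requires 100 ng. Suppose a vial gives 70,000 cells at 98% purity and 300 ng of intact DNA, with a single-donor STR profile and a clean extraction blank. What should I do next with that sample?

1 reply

Start with whether the yield makes sense. A diploid human cell holds roughly 6.5 pg of DNA, so 70,000 cells contain about 450 ng, or somewhat more when many are cycling. Recovering 300 ng is entirely credible and gives you three times what the core requires. Even a twofold overestimate of concentration would leave enough.

Your lineage pool does bias which cells you collect. CD33 is present on many fetal liver stem and progenitor cells, so excluding it probably discards some perfectly good CD34+ cells. That would matter for measuring progenitor frequencies or engraftment. Here the retained and discarded cells carry the same inherited HLA alleles, so the only cost is yield, which is already sufficient. Nor does their immaturity matter, since DNA typing is independent of HLA expression and these loci do not rearrange during blood development.

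Maternal cells are the contaminant most relevant to this tissue, because they could introduce the non-inherited maternal haplotype. Most would be mature blood cells, however, which your gates remove. An STR profile can miss a contributor at a few percent, but such a trace is far below the roughly balanced signal of a true heterozygous allele and should not alter a routine genotype call. The 2% of cells outside your target gate are probably mostly fetal anyway, and the clean blank argues against DNA introduced during extraction.

The last way to get a wrong answer would be for one allele to drop out, making a heterozygote look homozygous. Scarce or fragmented template encourages that, especially with long amplicons. Your DNA is intact, and 100 ng supplies about 15,000 copies of each haplotype, so nothing about this preparation makes dropout more likely than usual.

Send the DNA to the core for HLA typing as it is. I am very confident that a sample with those results is fit for the purpose, and I would process the remaining donors the same way.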